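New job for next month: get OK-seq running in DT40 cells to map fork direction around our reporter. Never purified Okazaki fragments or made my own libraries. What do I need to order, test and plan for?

Follow the Wu and colleagues 2023 OK-seq protocol in Nature Protocols, and allow six to eight weeks, including a pilot. Low fragment yield is the main difficulty.

1. Order EdU, biotin-TEG azide, copper sulphate, THPTA, ascorbate, DNA extraction reagents, sucrose, centrifugal concentrators, streptavidin and SPRI beads, T4 kinase and ligase, high-fidelity polymerase and indexing primers. Get the protocol's random-overhang adapters, since standard ones need double-stranded DNA.
2. Book an ultracentrifuge with a swinging rotor, plus Qubit and Bioanalyzer access.
3. Test a two minute, 20 µM EdU pulse by flow, and practise libraries on sheared, denatured DNA.
4. Grow up to a billion exponential cells for each of two replicates. Chill immediately after pulsing, before fragments are ligated.
5. Heat-denature the DNA and collect fragments below about 200 nucleotides from 5 to 30% sucrose gradients. Pipette gently, since broken nascent strands dilute the bias.
6. Click on biotin, remove RNA, phosphorylate, then capture, ligate and amplify as directed. A no-EdU control should give almost no library. Remove adapter dimers.
7. Sequence shallowly to confirm strand switches, then aim for 50 million unique reads or more. Add your reporter to the chicken reference.

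If the reporter is on one allele, the other will blur its flanking signal unless SNPs separate them. If cell numbers are limiting, consider TrAEL-seq, which needs only a few million.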